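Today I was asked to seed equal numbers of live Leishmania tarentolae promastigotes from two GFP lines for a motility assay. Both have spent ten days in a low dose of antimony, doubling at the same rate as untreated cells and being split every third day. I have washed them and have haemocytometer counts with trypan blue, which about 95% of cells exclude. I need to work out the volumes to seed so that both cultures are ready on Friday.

The usual approach is to seed by dye-excluding count, which misleads when a drug leaves arrested cells that look intact but cannot divide again. In that case I would first measure the fraction of washed cultures that regrow. These cells, however, kept doubling normally through repeated splits, so there is no arrested population to speak of and their ability to divide is already shown. The counts will serve. I will divide the number of cells wanted by each line's dye-excluding cells per millilitre, seed that volume, and check density before Friday's assay.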